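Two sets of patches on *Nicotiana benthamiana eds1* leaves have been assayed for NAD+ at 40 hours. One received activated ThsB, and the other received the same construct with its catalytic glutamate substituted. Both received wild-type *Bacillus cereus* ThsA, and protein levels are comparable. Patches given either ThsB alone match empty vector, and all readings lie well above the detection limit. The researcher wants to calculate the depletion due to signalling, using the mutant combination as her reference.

Each reading arises from the leaf's normal NAD+ pool, reduced by whatever the introduced proteins remove. Call the empty-vector level V, the net loss from resting ThsA B, and the additional loss on stimulation S. Neither producer lowers NAD+ alone, so neither needs its own term.

With active producer, the reading is A = V − B − S. With the reference, it is C = V − B′, where B′ is the resting loss in those patches. Therefore C − A = S + (B − B′), which equals S whenever the resting losses agree.

They can disagree when the reference carries a mutation in ThsA's SLOG pocket. That domain appears to restrain the enzyme, so altering it can make B′ much larger than B. Here, however, the substitution is in ThsB. Both sets contain the same intact ThsA in similar amounts, so we can take B′ = B.

The ordinary subtraction is therefore right. Calculate C − A for each leaf, or 100 × (C − A)/C for percentage depletion, and report the mean and its uncertainty across plants.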